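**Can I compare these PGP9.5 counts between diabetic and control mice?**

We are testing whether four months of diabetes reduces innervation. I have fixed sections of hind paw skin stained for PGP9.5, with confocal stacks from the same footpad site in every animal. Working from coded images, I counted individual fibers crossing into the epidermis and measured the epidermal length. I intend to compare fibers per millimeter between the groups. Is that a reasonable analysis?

**Best answer**

Yes, that is the standard analysis, and it suits your material.

PGP9.5 becomes misleading when its signal is pooled with a large non-neuronal source. Ventricular homogenate is the case to remember. Heart muscle cells make the same protein, UCHL1, and increase it after infarction. Although the evidence is sparse, they appear to hold around three quarters of the total even in a normal mouse heart. A blot of that tissue therefore cannot tell you how many nerves it has, and neither can the average brightness of a section.

You are counting individually resolved fibers in skin. There is no cardiac muscle in the sample, and each count is a structure you have seen crossing into the epidermis, so that problem does not arise.

Divide the crossings by epidermal length, using the same counting rules throughout. Average the sections to get one value per mouse, then compare diabetic and control animals. You can report the result as intraepidermal nerve fiber density, just as you intended.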